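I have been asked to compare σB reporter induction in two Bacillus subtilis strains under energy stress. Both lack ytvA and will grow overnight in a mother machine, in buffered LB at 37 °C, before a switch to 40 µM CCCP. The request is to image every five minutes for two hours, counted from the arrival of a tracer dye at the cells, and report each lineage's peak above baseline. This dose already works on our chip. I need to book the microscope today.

Is two hours enough? It would fall short with mycophenolic acid, which depletes guanine nucleotides and, at 60 µg/ml, needs about 190 minutes to give half-maximal signal. That drug would have me waiting hours for a plateau. But these cells get CCCP, which blocks ATP production directly. I expect half-maximal signal in about 20 minutes and a transient peak, which five-minute frames should catch. The dye already sets time zero. I will book the session as requested, subtract each lineage's baseline from its peak, and compare the strains.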